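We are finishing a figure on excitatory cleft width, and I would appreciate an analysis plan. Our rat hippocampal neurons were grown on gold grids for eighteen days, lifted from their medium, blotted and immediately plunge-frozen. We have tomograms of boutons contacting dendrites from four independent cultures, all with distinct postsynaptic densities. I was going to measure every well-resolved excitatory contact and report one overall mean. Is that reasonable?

Fix your membrane landmarks first, and apply them to every synapse. Distances between bilayer centers run about 4–5 nm larger than those between facing surfaces, so state your choice in the legend.

A pooled mean can be misleading when terminals have been isolated by homogenization. Some then retain only an open piece of postsynaptic membrane and may have clefts roughly 30% too wide, so they need separating from those with sealed compartments. Your neurons were frozen whole where they grew, and their postsynaptic membranes still belong to intact cells. That source of widening is absent, and your plan is sound.

Confirm the pixel calibration, then take density profiles perpendicular to the membranes at several evenly spaced positions along each postsynaptic density. Use regions where both bilayers are clearly resolved. Average the positions to obtain one width per synapse, and average the synapses within each culture. Plot the individual widths alongside the four culture means, and report the overall mean with its uncertainty calculated across cultures.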